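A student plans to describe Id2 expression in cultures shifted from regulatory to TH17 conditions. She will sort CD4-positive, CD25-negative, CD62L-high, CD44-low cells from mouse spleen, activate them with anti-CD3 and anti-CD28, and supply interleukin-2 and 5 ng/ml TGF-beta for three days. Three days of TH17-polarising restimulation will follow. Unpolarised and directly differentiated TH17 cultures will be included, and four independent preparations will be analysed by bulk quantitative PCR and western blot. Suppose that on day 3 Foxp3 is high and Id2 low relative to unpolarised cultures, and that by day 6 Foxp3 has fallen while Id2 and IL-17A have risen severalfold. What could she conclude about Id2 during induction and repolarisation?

If her description turned out wrong despite good controls, I would look first at the sort, since CD25 exclusion misses some Foxp3-positive cells. However, the CD62L-high, CD44-low gate should leave roughly a few percent at most. To explain the day 3 result, those cells would have to overtake a vigorously dividing naive majority in which TGF-beta and interleukin-2 readily induce Foxp3. That is unlikely, and the comparison cultures start with the same contaminants.

The other step her measurements cannot see is which cells change after day 3. Induction is rarely complete, and three days is enough for Foxp3-negative cells to expand and contribute much of the Id2 and IL-17A. This matters for a claim that individual Treg cells converted, but leaves her description of the cultures intact.

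She can conclude that Id2 is low under Treg-inducing conditions relative to unpolarised cultures, then rises during TH17 repolarisation as Foxp3 falls and IL-17A increases. The direct TH17 cultures show how closely the final level resembles ordinary TH17 differentiation. This is a sound population-level association, while showing that Id2 drives the switch, or rises in formerly Foxp3-positive cells, would take perturbation or fate tracing.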